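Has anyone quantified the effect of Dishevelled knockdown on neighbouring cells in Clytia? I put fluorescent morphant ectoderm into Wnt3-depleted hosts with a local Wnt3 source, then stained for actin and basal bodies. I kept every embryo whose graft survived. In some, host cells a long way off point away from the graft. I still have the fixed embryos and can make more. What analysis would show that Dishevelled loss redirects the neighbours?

Host cells take direction from local cues and pass it on, so one disturbed spot can reorient a large field. An incompletely integrated graft can be that spot without any knockdown. It acts as an aboral pole, probably through strain or altered adhesion. Keeping every survivor mixes this with any Dishevelled effect, so the essential step is to score integration before polarity.

1. Make control grafts differing only in the knockdown. The artefact is intermittent, so a few clean controls cannot exclude it.
2. Mount embryos uncompressed and image cortical actin deeply enough for side views. Flat projections conceal bumps.
3. Hide the basal body channel. Flag any graft that protrudes, forms a radial rosette, or has a smooth border with host and donor cells elongated around it. Use ungrafted epithelium to calibrate height and elongation.
4. Infer gene function only from flush, unflagged grafts. Analyse the others separately and report their frequency per treatment, since the knockdown might impair integration.
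5. Record distance from the Wnt3 source. Proximity can mask reversal, making nearby negatives uninformative.
6. Calculate atan2(Δy, Δx) from each apical centroid to its basal body, a direction that is normally oral. Count offsets below 1 µm separately as unpolarised. Compare circular means and spreads inside the graft and on its oral, lateral and aboral sides, with embryos as replicates.
7. Inject morpholino and tracer into one blastomere at about the 16-cell stage. A real effect should persist in flat, unoperated tissue.

Around an artefactual pole, polarity is radial, with cells' aboral sides facing the graft, and continues smoothly across the border. Around Strabismus or Flamingo knockdowns, oral and lateral neighbours stay normal, while polarity detours around the patch and reverses aborally. Both give reversal behind the graft, so examine flanks, border and shape together.

These patterns rest on few embryos, and Dishevelled may differ. A pole around well-integrated grafts, absent from matched controls, may be real.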